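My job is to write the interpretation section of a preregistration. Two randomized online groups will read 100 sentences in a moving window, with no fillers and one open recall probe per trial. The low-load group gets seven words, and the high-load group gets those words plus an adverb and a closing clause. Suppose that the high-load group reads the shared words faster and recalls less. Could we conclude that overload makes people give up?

That inference treats time per step as a gauge of effort while the number of steps changes. Someone fully engaged may still give each step less time when there are more to get through. Our masks display the number of words in advance, which might prompt such budgeting, though I have no test of that account.

Our high-load condition is also our long condition. It can lower recall simply by supplying more to remember, and it can raise speed without anybody quitting. I would risk labelling diligent readers as disengaged.

Lengthening sentences in this task can by itself reduce times on shared words by roughly a quarter, including words ahead of the additions, despite a memory test on every trial. So the supposed result would show an effect of lengthening and leave its cause open.

I'll specify log(RT) ~ length * trial + (1 | participant) + (1 | item), plus supported slopes, with length coded −0.5 and +0.5 and trial standardized. I'll repeat it without the formerly final word and the word after the adverb, to see whether local changes explain the difference. For the claim about giving up, I'll fit a logistic mixed model to recall across trials. Speeding up with improving recall would point to learning, and I'll suggest disengagement only if recall declines as reading accelerates.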